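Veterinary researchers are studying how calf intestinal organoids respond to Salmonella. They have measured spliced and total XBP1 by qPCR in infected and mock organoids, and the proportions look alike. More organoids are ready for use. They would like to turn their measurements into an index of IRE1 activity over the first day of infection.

Build the index from IRE1 phosphorylation, sampled from 1 hour onward, and report splicing separately.

Spliced XBP1 arises in two steps, so its production roughly equals IRE1's cutting rate multiplied by the fraction that RTCB rejoins. If infection depletes RTCB, the product can stay flat despite activation. Signalling to JNK needs neither step. Therefore, immunoblot upstream of both:

Index = (phospho-Ser724/total IRE1, infected) ÷ (phospho-Ser724/total IRE1, time-matched mock).

Values reproducibly above one indicate activation without proving cleavage. Results differ among labs, so check RTCB in these organoids and validate the corresponding bovine phospho-band by knockdown.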